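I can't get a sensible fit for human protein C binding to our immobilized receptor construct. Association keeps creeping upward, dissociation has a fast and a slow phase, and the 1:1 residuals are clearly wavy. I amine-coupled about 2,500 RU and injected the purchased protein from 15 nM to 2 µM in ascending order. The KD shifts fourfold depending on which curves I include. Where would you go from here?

I'd start with a much sparser surface. At 2,500 RU, random amine coupling can produce mixed site quality, transport limitation and rebinding, so I wouldn't trust any of the current KDs. Aim for an Rmax of 30 to 50 RU, preferably using biotin or tag capture, and inject at 50 µL/min. Compare two densities: better behavior on the lower one implicates the surface.

If the problem persists, check these in order:

- Aggregates in the protein C could explain both the creep and the slow dissociation, even as a small fraction at 2 µM. Run size exclusion into running buffer and compare fresh monomer with the stock. This also removes any glycerol.
- Nonspecific binding will show in the raw reference trace. Add 0.05% Tween 20 and, if needed, 0.1% BSA.
- Carryover is hidden by ascending injections. Shuffle the order, include blanks for double referencing, and repeat a middle concentration. A rising baseline calls for better regeneration.

If the receptor is EPCR, use HEPES-buffered saline with 3 mM CaCl2 and 0.6 mM MgCl2, since binding depends on the metal-loaded Gla domain. A short pulse of 10 mM EDTA should then regenerate gently, provided you aren't using nickel capture.

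Span roughly 0.1 to 10 times the KD. If the curves plateau but kinetics remain awkward, report a steady-state fit. If they never plateau, measure affinity by solution competition.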